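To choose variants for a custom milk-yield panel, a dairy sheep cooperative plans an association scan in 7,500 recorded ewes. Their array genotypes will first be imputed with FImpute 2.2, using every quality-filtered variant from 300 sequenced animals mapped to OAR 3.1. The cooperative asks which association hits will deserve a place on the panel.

**1. What could derail the scan?** Short regions with abundant sequence variants but scarce array markers survive filtering and can halt a whole chromosome. Locate them first by comparing per-megabase counts with chromosome medians.

**2. What should be excluded?** Remove regions that block imputation from reference, targets and map, then renumber. Here, start with chromosome 10 at 70–74 Mb, checking local counts because the evidence is slim. Declare exclusions untested.

**3. Are all remaining hits eligible?** No. Similar regions can finish yet impute badly, so flag their hits and verify local accuracy before spending panel space.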